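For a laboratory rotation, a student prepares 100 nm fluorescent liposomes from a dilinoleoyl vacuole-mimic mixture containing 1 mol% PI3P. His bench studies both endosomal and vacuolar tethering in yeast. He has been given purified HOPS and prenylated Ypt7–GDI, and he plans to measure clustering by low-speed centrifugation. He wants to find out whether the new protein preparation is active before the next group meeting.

**1. When can a customary lipid recipe conceal a tether's activity?**

This happens with yeast CORVET on Vps21-loaded liposomes. That complex needs around 10 mol% PI3P within a complete dilinoleoyl vacuole-mimic background, so the usual 1–2 mol% can make a sound preparation appear inactive.

**2. Does this student have a reason to remake his liposomes?**

He does not, because his proteins are HOPS and Ypt7. HOPS tethers Rab-bearing liposomes across a variety of compositions and does not share CORVET's demand for high PI3P. His existing batch is appropriate, and enriching it would use up an expensive lipid needlessly.

**3. How does he decide whether the preparation works?**

He follows the ordinary procedure. He loads Ypt7 in the presence of GTP and EDTA, adds excess magnesium chloride, incubates the liposomes with HOPS and gently pellets the clusters. The fraction tethered is one minus the ratio of supernatant fluorescence to starting fluorescence. If it stands clearly above the values for buffer alone and for liposomes without Ypt7, he can report that his HOPS is active in tethering.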